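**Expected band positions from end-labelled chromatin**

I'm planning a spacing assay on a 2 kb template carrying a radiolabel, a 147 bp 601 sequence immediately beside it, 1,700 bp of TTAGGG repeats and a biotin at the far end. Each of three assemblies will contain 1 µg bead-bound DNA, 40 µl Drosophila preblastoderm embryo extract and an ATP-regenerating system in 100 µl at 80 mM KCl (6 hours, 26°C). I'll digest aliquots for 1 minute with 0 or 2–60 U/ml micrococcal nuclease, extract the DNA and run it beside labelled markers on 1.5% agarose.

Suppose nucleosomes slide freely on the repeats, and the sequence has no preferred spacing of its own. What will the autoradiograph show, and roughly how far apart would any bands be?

Only fragments that retain the radiolabel are visible, so each band measures the distance from the labelled end to a nuclease cut. A ladder therefore requires linkers to lie at similar positions on many molecules. Free sliding might seem to prevent this, but the 601 nucleosome and the adjacent DNA end provide a boundary. The extract's ATP-dependent spacing factors, notably ACF and CHRAC, should arrange mobile nucleosomes at regular intervals from it.

One concern is that the extract and buffer might pack any DNA tightly enough to imitate the short telomeric repeat of roughly 160 bp. Salt and histone supply do affect spacing, and preblastoderm extract contains little conventional H1. At 80 mM KCl with ATP, however, a repeat of roughly 180 bp is expected. Imitating telomeric spacing would require a loss of about 20 bp per nucleosome, which is more plausible at substantially lower salt.

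The nuclease also has its own sequence preference, favouring the TTA of each repeat. Those sites recur every 6 bp, so every linker contains several, and their periodicity is too fine for this gel to resolve. Finally, phosphatases in the extract could remove an exposed 5′ label over six hours. That would weaken the signal without moving the bands, and the loss would have to be nearly complete to hide the pattern. The undigested lane will show whether enough label survives.

The autoradiograph should show a 2 kb band without nuclease and, at intermediate doses, a ladder with bands roughly 180 bp apart, plausibly 170–200 bp. The first should lie near 150–180 bp, followed by bands around 350, 530 and 710 bp, broadening into a smear as positional variation accumulates. Heavier digestion will favour the shortest fragments and may trim off the label. This spacing reflects the assembly system, so non-telomeric DNA placed beside the same 601 sequence should give much the same interval.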